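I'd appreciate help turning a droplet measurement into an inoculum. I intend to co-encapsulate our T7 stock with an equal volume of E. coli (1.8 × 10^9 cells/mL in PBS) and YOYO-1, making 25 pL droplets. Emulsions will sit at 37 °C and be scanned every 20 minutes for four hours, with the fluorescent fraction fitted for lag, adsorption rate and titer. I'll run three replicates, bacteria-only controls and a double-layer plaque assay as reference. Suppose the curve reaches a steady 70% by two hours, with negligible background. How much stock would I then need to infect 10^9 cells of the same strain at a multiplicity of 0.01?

I'll first convert the plateau into a count. With 70% positive, mean occupancy is −ln(0.30), or 1.20 infectious phages per droplet. Only 12.5 pL of each droplet comes from the stock, which gives 9.6 × 10^7 per mL. Each droplet also holds about 22 bacteria, so virtually none lacks a host.

Could the compartment size set that number? The oil boundary confines each phage with its hosts, and volume can affect the timing and brightness of the signal. But encounter rate depends mainly on cell concentration, here 9 × 10^8 per mL. With a rough adsorption constant of 10^-9 mL per minute, encounters take about a minute. Even tenfold slower adsorption would finish well before two hours. Since the curve then stays flat, a kinetic effect shouldn't alter the endpoint, and volume is already in my calculation.

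What else might the ingredients do? YOYO-1 can enter capsids and could impair some phages, PBS provides no nutrients and can slow infection, and the oil and surfactant interface could trap particles. Each would tend to cause undercounting, but half the phages would have to be lost to shift the dose twofold. Adsorption to bacteria should be quick relative to dye entry through the capsid, droplet surfactants are chosen to resist protein binding, and the strong, stable plateau shows that lysis proceeds. I see no particular reason to expect such a loss, and the planned plaque assay, free of dye and oil, would reveal it. Negligible background also argues against the dye or buffer lysing cells on their own.

For 10^9 cells at a multiplicity of 0.01, I need 10^7 infectious phages. Dividing by 9.6 × 10^7 per mL gives about 104 µL, so I'd use roughly 0.10 mL of the stock as it was fed into the device, before the 1:1 mixing.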